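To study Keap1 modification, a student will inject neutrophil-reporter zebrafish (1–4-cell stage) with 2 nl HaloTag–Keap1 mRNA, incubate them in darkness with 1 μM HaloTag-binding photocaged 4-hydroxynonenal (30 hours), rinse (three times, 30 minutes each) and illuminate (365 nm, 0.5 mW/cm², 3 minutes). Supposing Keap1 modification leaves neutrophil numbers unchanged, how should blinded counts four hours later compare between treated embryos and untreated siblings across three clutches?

The obvious expectation is that treated embryos and their untreated siblings will have about the same number of neutrophils, since the intended modification has no effect on them.

However, the treated embryos also experience ultraviolet light, the probe and any electrophile that escapes Keap1. If one of these killed neutrophils or slowed their production, counts would fall anyway, so the doses matter.

The light delivers 0.5 mW/cm² for 180 seconds, or 0.09 J/cm². That is roughly the UVA in half a minute of strong sunshine, at a wavelength that DNA absorbs very weakly. The probe is present at only 1 μM, its reactive group stays caged during the dark incubation, and 90 minutes of rinsing removes most of the unbound material. What remains is mainly attached to HaloTag, at one molecule per protein, so illumination can release only about as much hydroxynonenal as there is fusion protein. That is roughly micromolar at most, in a single pulse, and whatever escapes meets millimolar glutathione and enzymes that clear aldehydes. None of these exposures is likely to remove an appreciable share of neutrophils. A 2 nl mRNA injection is also routine at this stage.

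The straightforward expectation therefore holds. Four hours after illumination, blinded counts should be similar in treated and untreated embryos, with ordinary scatter between individuals and clutches and no consistent reduction across the three clutches.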